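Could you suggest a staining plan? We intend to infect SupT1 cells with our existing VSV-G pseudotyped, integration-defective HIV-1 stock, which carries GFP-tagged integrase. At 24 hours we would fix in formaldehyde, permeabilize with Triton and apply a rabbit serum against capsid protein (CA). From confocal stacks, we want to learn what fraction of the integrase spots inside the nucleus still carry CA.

Add two steps, PF74 on the living cells and methanol after fixation. Nuclear CA in SupT1 cells is largely hidden from antibodies, polyclonal serum included, so your protocol would make complexes that carry CA look uncoated. Either step is enough in HeLa-derived TZM-bl cells, but yours need both.

1. At 22 hours, add the capsid-binding drug PF74 to 15 µM. Give a matched culture DMSO.
2. At 24 hours, fix in 4% formaldehyde for 15 minutes.
3. Permeabilize in 0.5% Triton X-100 for 10 minutes.
4. Extract in ice-cold methanol for 10 minutes, then block and stain.
5. Segment spots in three dimensions on GFP, and normalize their CA signal to glass-bound virions in the DMSO sample.

Compare GFP spots per nucleus between the cultures, because any loss with the drug could bias your fraction. PF74 can also open and move capsids, so questions about integrity, position or DNA exposure belong in drug-free samples. Take your CA-positive fraction from the cells given both PF74 and methanol.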